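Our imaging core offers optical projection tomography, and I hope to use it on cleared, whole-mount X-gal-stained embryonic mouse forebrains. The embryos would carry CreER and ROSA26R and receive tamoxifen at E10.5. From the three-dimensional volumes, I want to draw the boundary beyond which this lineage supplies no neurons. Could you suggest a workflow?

Settle induction before booking the instrument. Descendants can lie beyond the edge of the stain, and a pulse one day later can reduce labeling in some territories while sparing others. Compare neighboring days and confirm efficient recombination before the neurons are generated. With an appropriate driver, ROSA26R reaches most adult forebrain neurons.

Not every lab finds the same coverage, so section several brains and a Cre-negative control at your imaging age. Immunostain for β-gal and a neuronal marker in a known target and beyond the apparent edge. If the target is faint, try adjusting induction again. Cre-dependent double-positive cells outside the edge mean the whole-mount stain missed neurons.

Your boundary asserts an absence, so also section a separate Tau neuronal reporter cross, matched for tamoxifen, age and level. Tau leaves progenitors unmarked but, on limited evidence, may expose further neurons.

Extend the boundary wherever labeled neurons recur across embryos and litters, and caption the space outside it as having no contribution detected with your driver, timing and reporters.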